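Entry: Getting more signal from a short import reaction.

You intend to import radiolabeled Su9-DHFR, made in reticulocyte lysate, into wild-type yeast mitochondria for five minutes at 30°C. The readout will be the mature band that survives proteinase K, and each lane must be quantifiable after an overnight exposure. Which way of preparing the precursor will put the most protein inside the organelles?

What to do: Keep Su9-DHFR in its lysate. Prewarm the energized mitochondria, then add the lysate last, at 1% by volume.

What to avoid: Precipitating with ammonium sulfate and redissolving in 8 M urea is a common attempt to boost signal, but it reduces import of this fusion and of Oxa1-DHFR. It does increase import with the weak Atp5 presequence, so a recipe borrowed from another substrate can mislead you. Do not assume that precipitation alone or urea alone is safe.

Cause: This is unresolved. The precursor may lose helpful lysate factors, or it may aggregate. Adding albumin or the co-chaperone TOMM34 is not an established repair for urea-treated material.

If you change substrate: Divide one preparation and import equal amounts, treated and untreated, under your planned conditions. Include input lanes, proteinase K and a reaction without membrane potential. Adopt denaturation only if the protected mature band increases, and never for a comparison of presequence strength.

For the present experiment, pipette Su9-DHFR directly from the translation tube.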